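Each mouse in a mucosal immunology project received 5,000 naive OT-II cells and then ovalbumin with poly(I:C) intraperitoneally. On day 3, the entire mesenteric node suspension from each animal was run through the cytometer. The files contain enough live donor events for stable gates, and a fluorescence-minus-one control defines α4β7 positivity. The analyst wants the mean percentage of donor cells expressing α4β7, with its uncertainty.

An observed percentage arises in two stages. Priming sets the true fraction in an animal, and the cytometer samples cells from that population.

Transfer size can distort the first stage. With this immunization, 50,000–200,000 OT-II cells raise the nodal α4β7+ fraction on day 3, despite what competition would predict, and the effect fades by day 5. These mice received 5,000 cells, which is the low-dose reference against which that excess is defined. The ordinary calculation therefore applies, without a correction or extra dose groups.

At the second stage, each donor event is either positive or negative. If a mouse yields n donor events and k are positive, its estimated percentage is p = 100k/n.

Animals are the independent units, and the scatter among their percentages already includes both counting noise and biological variation. For m mice, average the values of p and calculate their standard deviation, s. The 95% confidence interval is the mean ± t × s/√m, where t has m − 1 degrees of freedom. Report that result with the dose, tissue and day.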